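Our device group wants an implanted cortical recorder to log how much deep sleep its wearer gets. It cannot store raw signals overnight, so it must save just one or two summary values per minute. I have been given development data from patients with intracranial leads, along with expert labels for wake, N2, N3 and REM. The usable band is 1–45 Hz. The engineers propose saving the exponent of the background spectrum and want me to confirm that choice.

The decisive step is to make knee frequency the main candidate. I'll get it by fitting log10 P(f) = b − log10(k + f^χ) and calculating k^(1/χ). It should be highest awake and markedly lower in N3 than in N2 or REM.

Saving only χ would probably detect waking but confuse the sleep stages, where it hardly varies. Broadband lines are steepest in N3, and 30–45 Hz lines often in REM, but χ inherits neither ranking. A broadband slope might still classify N3, largely because a lower knee leaves more of the band descending.

My work goes in this order.

1. I'll size the validation around the knee, converting Cliff's δ with d = √2·Φ⁻¹((δ+1)/2), which assumes normality and equal variances. N3 contrasts may approach d = 2 across brain regions, but I'll budget for considerably less across patients. I'll also set an equivalence margin for χ now.
2. I'll compute Welch spectra with 15-second windows and look for a bend in each stage on log-log axes. Then I'll fit with k free and with k = 0, allowing up to eight peaks, each 1–12 Hz wide.
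3. Within each stage I'll compare BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, and p is three per peak plus two for the line or three for the knee model. I expect the knee model to score a few points lower. R² won't decide it, because false peaks can absorb the bend.
4. I'll flag knees outside 1–45 Hz and tabulate knee frequency with both exponents. A steeper line with a lower knee and steady χ gets described as a knee shift, without claims about excitation-inhibition balance.
5. I'll fit a line from 1 Hz to the knee, since the assumed plateau may itself tilt with stage.

The evidence behind these expectations is limited, so I'll test minute-by-minute classification on held-out patients before we commit the firmware.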